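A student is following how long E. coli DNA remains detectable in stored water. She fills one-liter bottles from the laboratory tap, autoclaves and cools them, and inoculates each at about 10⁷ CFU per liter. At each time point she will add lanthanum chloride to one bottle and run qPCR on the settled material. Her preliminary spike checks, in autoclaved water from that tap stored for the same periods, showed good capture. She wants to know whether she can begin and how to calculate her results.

The experimental bottles are autoclaved, just like the water in which she checked capture. That detail guides all three answers.

**Question 1. Does she need to change the chemistry before starting?**

No, she can use lanthanum alone. Trouble arises when a procedure established in autoclaved tap water is applied to non-autoclaved tap water, where it may give no enrichment. Insufficient alkalinity is the likely but unproven explanation. In that setting, adding 20 mM sodium bicarbonate before the lanthanum improves capture, whereas adjusting pH between 7 and 9 does not. She is making no such transfer. Her checks used the same organism, supply, treatment and storage as her experiment, so they apply to her samples.

**Question 2. How should she process each bottle?**

She adds 2 mL of 100 mM lanthanum chloride to the liter, giving 0.2 mM. She mixes for 20 minutes and lets the flocs settle for 60 minutes. Next she carefully removes the upper 900 mL and saves an aliquot. She homogenizes the remaining 100 mL so that her subsample represents the whole floc phase. Finally, she extracts DNA from both phases and measures the target by qPCR.

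**Question 3. How should she calculate and interpret the results?**

With C as target concentration and V as phase volume, she calculates

Efficiency (%) = 100 × C_floc × V_floc / (C_floc × V_floc + C_supernatant × V_supernatant).

Because she keeps a tenth of the volume, a value near 10% would mean no enrichment, and above 60% is a reasonable goal. If either phase is negative, which becomes more likely as the target declines, efficiency is undetermined. She can then check the procedure in a spare bottle spiked at 10⁶ to 10⁷ CFU per liter.

This ratio describes only how the target divides between phases. To estimate the amount originally in a bottle, she divides the floc total by the overall recovery, measured against a directly extracted spike. That factor applies only to E. coli.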